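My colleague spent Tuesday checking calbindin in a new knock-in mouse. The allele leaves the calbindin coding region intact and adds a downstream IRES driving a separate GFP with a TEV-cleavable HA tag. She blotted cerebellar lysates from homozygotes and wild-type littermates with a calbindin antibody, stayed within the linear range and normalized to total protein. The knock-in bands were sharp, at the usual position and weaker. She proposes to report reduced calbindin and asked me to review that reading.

Her reading is sound. A weak band can mislead when the measured protein carries a tag in only one genotype, since even a small tag can smear it and reduce detection. That calls for comparing both genotypes with and without protease and trusting the cleaved samples. Here, the IRES makes tagged GFP a separate polypeptide. Calbindin is the same molecule in both groups, and TEV would remove nothing from it. She should divide mean normalized knock-in signal by the wild-type mean and report the reduction with a confidence interval across animals.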